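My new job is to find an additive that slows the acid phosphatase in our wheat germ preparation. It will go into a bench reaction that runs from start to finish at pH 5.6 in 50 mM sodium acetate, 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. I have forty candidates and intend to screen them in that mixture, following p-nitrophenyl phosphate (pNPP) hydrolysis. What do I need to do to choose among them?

First I should ask whether a rejection from this screen could cost me anything. An acidic screen can lose a useful compound when the inhibitor is wanted under other conditions. Cyclic AMP stimulates the purified bacterial phosphatase Hel at pH 5.6 but inhibits it at pH 8, so if our reaction ever moved into mild alkali, I would test there before discarding candidates.

Our reaction stays at pH 5.6, though, and its buffer is the very mixture I am screening in. A compound that worked only in Tris at pH 8 would do nothing for us. A second condition would double the assays without improving my choice, so one is enough.

These are my steps.

1. I will make one batch of the acetate mixture and check its pH, also checking that the candidate stocks do not shift it.
2. I will find a dilution of the preparation that turns over 1 mM pNPP steadily, with a signal well above background.
3. I will set up each candidate at 100 µM, alongside ligand-free controls containing the same amount of solvent. Matching enzyme-free blanks will account for coloured compounds and spontaneous substrate breakdown.
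4. At several recorded times, I will transfer 60 µL into 100 µL of 3 M NaOH. This stops the reaction and develops the yellow colour, which is very faint in acid.
5. I will read at 405 nm, subtract the blanks and fit the linear part of each time course.
6. I will divide each rate by the control rate and repeat apparent inhibitors in triplicate.

Compounds with ratios reproducibly below one will go forward to the bench reaction itself. I will record the others as not inhibiting at 100 µM in this buffer and drop them from the project. I am going ahead with the acidic screen alone.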